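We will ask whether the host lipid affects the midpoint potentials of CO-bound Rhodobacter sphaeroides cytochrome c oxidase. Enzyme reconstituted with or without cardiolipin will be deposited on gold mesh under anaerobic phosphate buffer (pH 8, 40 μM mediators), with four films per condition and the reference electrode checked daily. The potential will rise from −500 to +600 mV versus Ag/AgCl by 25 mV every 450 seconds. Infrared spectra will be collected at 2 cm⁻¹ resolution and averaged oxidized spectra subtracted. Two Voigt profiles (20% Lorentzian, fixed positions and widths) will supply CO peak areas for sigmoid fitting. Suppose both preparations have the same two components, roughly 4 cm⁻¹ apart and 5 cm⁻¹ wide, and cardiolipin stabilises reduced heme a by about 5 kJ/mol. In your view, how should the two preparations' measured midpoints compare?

The two CO components are separated by slightly less than their width, so they will merge into one band that shifts and changes shape. CO on reduced heme a3 senses the redox state of nearby heme a, and the transfer of area between components reports heme a oxidation. Could the overlap make the fit misallocate enough area to distort the comparison?

That would be a real risk with freely varying peaks, or if cardiolipin changed their shapes or positions. Here both preparations have the same components and only two amplitudes are fitted. A separation of 0.8 linewidths, recorded at 2 cm⁻¹ resolution, is enough to determine those amplitudes at reasonable signal-to-noise. Any small allocation bias would affect both titration curves alike and leave their separation essentially intact.

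The cardiolipin films should therefore show a heme a midpoint about 50 mV more positive. For a one-electron couple, the shift is 5,000 J/mol divided by 96,485 C/mol, or 52 mV. It is positive because stabilising the reduced state makes the heme harder to oxidise.

On the rising sweep, the fully reduced CO component should give way to the mixed-valence component about two 25 mV steps later with cardiolipin. Sigmoid fits interpolate between steps, so four films per condition and a checked reference should resolve that displacement. The eventual loss of total CO area reflects oxidation of the binuclear centre and need not shift with it.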